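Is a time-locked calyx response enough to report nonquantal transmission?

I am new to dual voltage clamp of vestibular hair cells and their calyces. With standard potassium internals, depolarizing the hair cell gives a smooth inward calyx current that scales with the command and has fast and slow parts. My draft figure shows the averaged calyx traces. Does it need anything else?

Open the hair cell channel for those exact sweeps, without leak subtraction, and confirm that it still shows a cell. You need membrane capacity transients on ±10 mV steps around −100 mV, plus nonlinear activation and tails on larger steps. Holding voltage divided by holding current should exceed roughly 100 MΩ at −100 mV.

If you find square currents, about 10 MΩ and a straight current-voltage line through the origin, the seal has gone. Your commands then eject pipette K+ onto the calyx, which can reproduce every feature of your figure, including both components. Glutamate antagonists would not expose this.

Next, examine the calyx. Equal jumps at step onset and offset point to the artifact. So does a slow time constant within about 10% of the one you get by stepping the calyx itself by +10 mV.

These cutoffs are approximate and partial failures can be subtle, so trust the presynaptic evidence most. Remove failed sweeps and show both channels in the figure. If you never saved the hair cell channel, leave transmission unclaimed.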